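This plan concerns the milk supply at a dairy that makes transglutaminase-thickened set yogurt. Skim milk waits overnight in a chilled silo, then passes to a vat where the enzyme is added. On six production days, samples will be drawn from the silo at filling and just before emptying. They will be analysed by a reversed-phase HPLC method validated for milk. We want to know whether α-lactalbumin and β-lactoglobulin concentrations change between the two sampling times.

A peak area measures one protein only when nothing else elutes with it. After transglutaminase treatment, whey peaks can conceal monomer loss, probably through overlapping cross-linked products, and need an independent separation. Both of our samples come from the silo, before any enzyme is added, so the existing validation applies.

We will therefore quantify each protein against standards as usual, divide the emptying concentration by the filling concentration for each day, and report the mean ratio with its confidence interval. A narrow interval around one will support unchanged concentration. No confirmatory gel is needed.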